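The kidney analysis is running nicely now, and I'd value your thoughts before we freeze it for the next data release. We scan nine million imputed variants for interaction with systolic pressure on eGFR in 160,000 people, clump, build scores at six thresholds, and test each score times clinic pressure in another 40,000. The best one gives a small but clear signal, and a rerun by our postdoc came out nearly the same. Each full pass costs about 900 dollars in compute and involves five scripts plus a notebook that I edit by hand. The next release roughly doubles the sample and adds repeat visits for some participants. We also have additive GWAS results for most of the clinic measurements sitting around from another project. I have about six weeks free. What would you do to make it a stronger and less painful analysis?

I'd spend the six weeks automating the pipeline, checking the interaction's direction and setting up the new participants as a clean replication. Your postdoc's rerun shows reproducibility, but the best of six thresholds was chosen in the test set, so its effect is probably optimistic. Correct that p-value for six tests, then freeze the weights, threshold and model. Test once in newcomers unrelated to the current sample before retraining on anything.

Give the first two weeks to Snakemake or Nextflow, with one config file, a container and the notebook turned into an automatic report. Cache the scan so that downstream edits never trigger it, and debug on chromosome 22.

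Next, put those additive results to work, provided they exclude your test participants. Start with direction, since kidney function also affects pressure. If eGFR modifies genetic effects on pressure, clinic pressure carries that interaction into your test, and neither replication nor robust errors will remove it. Build a polygenic pressure score, confirm it predicts pressure, and use it in the product instead, keeping clinic pressure and the additive and interaction eGFR scores as main effects. Then swap the traits, which needs another interaction scan, and correct for both directions. A signal in only one supports that direction if the other test had reasonable power. Power will be lower and the method rests mainly on simulation, so check calibration and power by simulating on your genotypes.

Also try the additive eGFR score × pressure, which costs almost nothing and shows whether pressure simply amplifies ordinary genetic effects. Then scan only variants associated with eGFR, pressure or related traits, say at p < 0.001 before clumping. Interacting variants often have main effects, so this could cut both cost and noise. Compare it with the full score in your 40,000. If it does worse, use about a million HapMap3 variants for development and save the full scan for the final run.

Use week five for robustness. Use HC3 errors, and add pressure squared and the products of key covariates with both score and pressure. Check log eGFR, diabetes and antihypertensive treatment one at a time.

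In the last week, prepare for the repeat visits and write down the analysis plan, including both direction tests. Keep baseline values for the replication, then average nearby visits in a secondary analysis, since noisy pressure readings dilute interactions. I'd leave eGFR decline for a separate mixed model, and only if you have several years of follow-up.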